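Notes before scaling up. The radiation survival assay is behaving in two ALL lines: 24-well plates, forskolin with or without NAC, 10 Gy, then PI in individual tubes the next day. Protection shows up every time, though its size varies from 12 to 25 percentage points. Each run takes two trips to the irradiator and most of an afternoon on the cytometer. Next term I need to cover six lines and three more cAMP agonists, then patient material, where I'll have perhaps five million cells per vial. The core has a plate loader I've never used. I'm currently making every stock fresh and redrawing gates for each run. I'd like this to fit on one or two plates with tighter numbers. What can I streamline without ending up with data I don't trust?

I'll move to 96-well U-bottom plates, frozen aliquots and a fixed gating template, with one sham plate and one irradiated plate so a single exposure covers everything. Six lines with vehicle and four agonists, in duplicate, fill the inner 60 wells, with PBS around the edge. NAC gets a separate run with the agonists that protect.

I'll start with 50,000 log-phase cells in 200 µL, dosed by multichannel from master mixes with matched DMSO and fixed pretreatment times. Forskolin in DMSO and neutralized NAC can be frozen in single-use aliquots, with NAC replaced monthly. The sham plate travels too, and carries every combination, since compounds tolerated separately can kill together. Unlike forskolin, 8-CPT-cAMP and 8-pCPT-2′-O-Me-cAMP can become lethal with NAC in B-cell precursor ALL, mimicking lost protection. If I add either, I'll use 100 µM ascorbate as the scavenger, checking that it lowers ROS and that the pair is tolerated. Each new line needs a quick 2, 5 and 10 Gy test to find roughly 40 to 60% death, and lines needing different doses get grouped accordingly.

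For reading, I'll add PI directly without washing and collect 10,000 cells per well, plus counts by volume or beads to catch cells that have disintegrated. Gates get set once per line on untreated and killed controls. I'll ask the core about mixing, dead volume and carryover, and reread a control at the end to check drift. If the loader misbehaves, I can still culture in plates and transfer to tubes.

Before switching, I'll run both formats side by side twice with my current lines. Forskolin stays in every run as the reference, and I'll compare agonists within runs across three independent days, since some of that 12 to 25 point spread is probably biological.

For patients, recovering half a vial gives about 25 wells at 100,000 cells each. That covers vehicle, forskolin and the best new agonist, with and without a compatible scavenger and radiation, in duplicate. I'll rest the cells for two hours after thawing, add CD19 and CD45 for B-lineage blasts, and pilot a lower radiation dose, since spontaneous death will narrow the window.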